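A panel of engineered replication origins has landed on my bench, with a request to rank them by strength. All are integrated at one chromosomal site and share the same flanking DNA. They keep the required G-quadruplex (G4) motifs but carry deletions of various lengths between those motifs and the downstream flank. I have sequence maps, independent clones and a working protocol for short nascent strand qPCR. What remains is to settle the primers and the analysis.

My first instinct is one pair in the flank, since that keeps primer efficiency constant. But every deletion would carry that amplicon closer to the motifs. Kilobase-long strands do not guarantee a flat signal, and moving less than 200 bp can change it about twofold. I could end up ranking deletion lengths. What I most need to hold constant is the distance from motif to amplicon, even at the cost of different primers.

First, I will mark the 3′ end of the last required G4 as zero on each map and count downstream along the G-rich strand.

Second, I will choose one distance, D, at which every construct allows an insert-specific amplicon, measuring always to the midpoint. About 330 bp is a reasonable start, though it is no proven optimum.

Third, I will note the length, L, between each G4 and the flank and centre the amplicon D − L bp into the flank, within about 20 bp. An extra 70 bp deleted means an amplicon 70 bp further along. Constructs with identical spacing can share a pair.

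Fourth, I will calibrate each pair on genomic DNA from the corresponding line, which deals with my worry about efficiency. I will express enrichment against a strong endogenous origin in the same preparation, account for copy number and measure background about 5 kb away.

Fifth, I will run every pair on every construct that contains its target, in at least two independent clones, and plot enrichment against distance. Coinciding curves suggest equal strength. Separation at several matched distances supports a true difference.

All this assumes that initiation stays tied to the motifs. A displaced or flattened curve cannot be ranked from one amplicon, since diffuse initiation can give low readings from a functioning origin. Replication timing would help there, although promoter changes can alter it while largely sparing nascent strand signal. The twofold estimate has little data behind it, so I will trust my curves and apply no correction factor.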